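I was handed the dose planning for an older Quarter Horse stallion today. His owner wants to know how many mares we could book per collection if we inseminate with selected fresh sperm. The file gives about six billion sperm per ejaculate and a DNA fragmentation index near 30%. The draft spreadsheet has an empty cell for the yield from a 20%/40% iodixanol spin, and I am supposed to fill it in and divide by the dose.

My answer depends on what that yield contains. Dead and fragmented sperm also stop on 40%, so counting that band would promise plenty of doses with little improvement in DNA quality. I need the number that float on 30%, at 1.163 g/ml.

I'll extend gel-free semen with an equal volume of warm extender, then double its volume with 60% stock. That puts the cells in 30%. My tube gets 2 ml of 40%, 2 ml of this mixture and finally 2 ml of 20%, followed by 1,000 × g for 20 minutes at room temperature. After removing the malformed surface cells, I'll count the 20%/30% band. I'll also assay every band to confirm that the damage went downward.

Recovery is band volume times concentration over sperm loaded. Doses equal ejaculate total times recovery times progressively motile fraction, divided by progressively motile sperm per dose.

With his fragmentation, I should pencil in a fifth, about 1.2 billion sperm, and ask the veterinarian about low-dose deep intrauterine insemination. Bookings stay provisional, since whole-ejaculate processing and pregnancy rates are untested.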